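This method is for checking bacterial knockdown by qRT-PCR when an expressed antisense RNA covers the start of a gene. Placing both primers downstream avoids detecting the antisense, but can make a working construct look inactive. In Staphylococcus epidermidis with a plasmid-borne, paired-termini antisense (one whose ends form a stem), the signal at the binding site can fall roughly a hundredfold while downstream signals barely move.

One possibility is that the mRNA is cut at the paired site and the downstream piece survives. Alternatively, the mRNA may stay intact, with antisense blocking translation in the cell and obstructing reverse transcription or PCR in the tube. A local drop in signal therefore does not establish how much RNA or protein is lost.

Make the primary amplicon straddle the boundary, with one primer inside the targeted region and one wholly outside. For an antisense ending 100 nucleotides into the coding sequence, example positions are +10 to +30 and +160 to +180. The antisense and its plasmid lack the outer primer's site and cannot amplify exponentially. Confirm that plasmid alone gives no product and that inducer leaves the signal unchanged in empty-vector cells.

Add a downstream amplicon, plus one in each later operon gene, and report each separately. Calculate the fraction of signal remaining as 2^(−ΔΔCt), where ΔΔCt is the target-minus-reference Ct in induced cultures minus that in uninduced cultures. Apparent knockdown can fade within hours, so sample early and late, for example at 6 and 12 hours.

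The positional effect is established for the operon gene yycF in S. epidermidis, but results differ between labs, so check it in your own system. Run both amplicons on induced RNA, uninduced RNA and a 1:1 mix made before reverse transcription. A mix reading well below the linear average of the separate samples indicates assay interference that can exaggerate knockdown.

If you find interference, or neither amplicon falls, judge knockdown by protein or activity, since antisense can block translation without removing RNA. A downstream amplicon alone is adequate once both positions are shown to fall alike.

An extra primer pair is cheap, so include both positions for other genes, species and antisense designs too. By default, use the straddling amplicon as the primary readout, run the downstream one beside it, and never reject a construct on downstream signals alone.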